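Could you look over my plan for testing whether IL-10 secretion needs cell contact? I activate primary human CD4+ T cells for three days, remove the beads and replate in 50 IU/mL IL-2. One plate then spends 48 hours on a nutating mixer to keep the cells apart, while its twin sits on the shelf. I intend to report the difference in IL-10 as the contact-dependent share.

Only your separated cells are moving, and prolonged gentle agitation can itself lower surface CD25 and ICAM-1, despite prior activation and added IL-2. Expect a lower activation baseline on the mixer, which could inflate your contact-dependent share. Evidence is limited and labs disagree, so stain both markers at replating and at 48 hours. For each donor, calculate log2(mixed/static intensity) across all live single cells. If the values are negative, report the IL-10 difference as a combined effect of agitation, contact and activation, and test contact separately by blocking LFA-1 in stationary wells.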